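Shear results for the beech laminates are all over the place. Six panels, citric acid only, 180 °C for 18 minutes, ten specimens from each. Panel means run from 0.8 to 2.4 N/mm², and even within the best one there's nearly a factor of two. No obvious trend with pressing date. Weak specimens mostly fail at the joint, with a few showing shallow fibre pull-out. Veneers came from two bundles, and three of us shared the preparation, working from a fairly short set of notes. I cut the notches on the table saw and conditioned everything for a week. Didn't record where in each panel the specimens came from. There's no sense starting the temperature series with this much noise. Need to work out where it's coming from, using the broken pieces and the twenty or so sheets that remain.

My best bet is that the three of us applied the acid differently or pressed at different moisture contents, with a marginal cure magnifying the differences. Position and notching could explain the scatter within panels.

I'll start with the broken pieces, matching panels to preparer and bundle where possible, and asking each person separately what they did, including which faces they coated.

- Spread and drying come first. Pale, bare faces suggest too little acid, dark glossy ones too much, and blisters suggest steam. The fix is weighing each sheet and standardising drying. Two acid-coated faces pressed together can delaminate in poplar. That may not hold for beech, but I'll check whether weak panels were coated that way or had a sheet flipped.
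- Uneven pressing or undercure is next. I'll compare thickness with strength and soak strong and weak pieces overnight. Thick, weak pieces suggest poor contact, while joints opening in water suggest incomplete cure.
- Notches should just reach the target glue line. If depth errors track strength under a lens, I need a jig and a test cut for each panel. Mostly joint failures make overcutting less likely.
- Bundles may differ in roughness, thickness or lathe checks. If strength follows bundle, I'll block by it.

Twenty sheets should give four five-ply panels. I'll make them all myself, two per bundle, in random order. Starting settings will be 50% solution, about 100 g/m² of acid solids per glue line on one marked face against bare wood, drying at 60 °C to 4 to 6% moisture, and our usual pressure at 180 °C for 18 minutes. An embedded thermocouple will show how long the core is really hot. I'll trim 20 mm off the edges, number specimens on a map before cutting, and keep lathe check orientation consistent.

Panel means within about 15% and scatter within panels below about 20% would be good enough to start, once the others can match them from a fuller protocol. A repeating spatial pattern would send me to check the platens. If everything stays weak, I'll try 25 minutes, and notch a PVAc bonded offcut as a check on the test itself.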